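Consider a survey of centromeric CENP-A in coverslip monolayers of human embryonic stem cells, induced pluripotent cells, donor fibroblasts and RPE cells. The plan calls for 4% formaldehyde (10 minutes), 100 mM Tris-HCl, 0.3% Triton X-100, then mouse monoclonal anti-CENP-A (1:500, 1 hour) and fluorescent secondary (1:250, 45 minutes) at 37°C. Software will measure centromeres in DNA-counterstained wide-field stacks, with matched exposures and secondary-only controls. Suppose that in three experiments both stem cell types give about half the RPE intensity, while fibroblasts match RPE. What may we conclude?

We need something that could halve the signal without halving centromeric CENP-A, so let's try antibody access in crowded stem cell colonies. Assuming a stock near 1 mg/mL, 50 µL at 1:500 holds roughly 400 billion antibodies. A hundred thousand cells with roughly 100,000 CENP-A molecules each offer 10 billion targets, so depletion is unlikely. At a hindered diffusion rate of roughly 1–10 µm² per second, IgG crosses 15 µm of permeabilised cell within a few minutes, and we allow 60 and 45.

Could local packing mask the epitope instead? It would have to hide an extra half of the sites in both stem cell types. With brief fixation, ample Triton and generally more open pluripotent chromatin, we have little reason to expect that. Secondary-only controls cannot exclude it, but it is an unlikely explanation.

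Next we consider the cell cycle, since stem cells spend much more of theirs in S phase. Replication shares CENP-A between sisters, but while they remain one unresolved spot, its total is unchanged. We get half-strength spots mainly from resolved sisters and from early G1 cells awaiting reloading. Nearly all stem cell spots, and few RPE spots, would need to be in those states to give a twofold difference.

We may conclude that these pluripotent cells carry roughly half as much CENP-A per centromere as RPE cells and fibroblasts. Agreement between embryonic and induced cells links the reduction to pluripotency, while the fibroblasts show that RPE is not unusually high. This does not establish lower total cellular CENP-A or impaired centromere function.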